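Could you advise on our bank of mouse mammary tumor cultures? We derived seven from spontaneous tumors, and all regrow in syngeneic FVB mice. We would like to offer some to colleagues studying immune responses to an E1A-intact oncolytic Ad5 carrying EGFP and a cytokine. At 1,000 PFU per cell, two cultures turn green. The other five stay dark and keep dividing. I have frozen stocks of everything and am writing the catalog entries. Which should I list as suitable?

Dark, healthy cultures arise in two ways. Either the virus never gets in, or it enters, expresses early genes and stalls, as human adenovirus can do in mouse cells. Stalled cells may show no EGFP, hexon or killing even at very high doses, yet make E1A, raise surface MHC I and CD80, and form tumors that respond to treatment. Let E1A decide what you list.

1. Infect all seven cultures at 0, 10, 100 and 1,000 PFU per cell, beside a permissive human line such as A549. These doses and the times below are starting points.
2. Blot for E1A at 24 and 48 hours. Include a sample washed and harvested immediately after virus addition to reveal carryover. Settle faint bands by RT-qPCR with a no-reverse-transcriptase control. Viral DNA cannot substitute, because surface-bound particles contain it too.
3. Keep every culture with newly made E1A. Exclude one only if E1A is undetectable at the top dose while A549 is positive.
4. Follow EGFP, cytokine, hexon and viability through day four, and record what each culture can model. Colleagues studying lysis, spread or payload activity need cells that support those processes.
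5. Stain live cells for MHC I and CD80 at about 100 PFU per cell, when E1A is detectable. Never gate on EGFP. Subtract background from the treated and mock median fluorescence, then divide treated by mock, in three independent experiments.
6. Before calling a model responsive, compare vehicle, live virus, UV-inactivated virus and unarmed vector in immunocompetent mice. Start with five intratumoral doses of 7.5 × 10^8 PFU, and test immune dependence by CD8 depletion.

The evidence for this behavior is limited to one mouse line and backbone, so your cultures need their own measurements. E1A establishes entry, but it is not a proven cause of immunity.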